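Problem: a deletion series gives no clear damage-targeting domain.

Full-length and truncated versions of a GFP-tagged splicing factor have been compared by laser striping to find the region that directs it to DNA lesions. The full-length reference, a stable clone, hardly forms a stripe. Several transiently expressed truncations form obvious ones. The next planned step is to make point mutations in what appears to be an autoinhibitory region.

Likely cause: The constructs may differ in availability. Full-length protein at low expression can be mostly engaged in spliceosomes. Transfection creates a surplus, and a deletion that prevents assembly can free protein too. Either could strengthen a stripe without changing affinity for damage.

Remedy: Postpone mutagenesis and compare all constructs at matched pre-damage brightness, at both low and higher expression. At the low level, add separate one-hour treatments with vehicle, the transcription inhibitor DRB (50 μM) and the splicing inhibitor spliceostatin A (100 nM). Image straight after equal laser doses. Using background-subtracted intensities, divide each stripe's after/before ratio by that of its nucleus. Take the noise limit from undamaged areas and include unfused GFP.

Interpretation: If extra expression and both drugs make the full-length protein accumulate, a limited free pool could explain the apparent autoinhibition. Evidence for this mechanism is slim across factors, so photobleach undamaged nuclei to check that treatment increases mobility. Assign domains only from constructs with similar expression and mobility. The resulting map describes capacity for recruitment, and leaves open whether the native protein normally accumulates.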